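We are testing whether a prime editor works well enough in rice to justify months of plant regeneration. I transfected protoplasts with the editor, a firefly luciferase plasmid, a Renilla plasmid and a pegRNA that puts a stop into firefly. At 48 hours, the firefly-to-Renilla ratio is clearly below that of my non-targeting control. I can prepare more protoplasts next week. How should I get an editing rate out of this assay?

Deep-sequence the firefly target, and take your rate from the share of aligned reads carrying precisely the intended change. Count indels separately. Light loss may overstate that rate, because directing a nickase to a reporter can reduce its protein with no edit installed. Renilla corrects for delivery but cannot be trusted to remove this effect, and steady firefly mRNA would not exclude it.

The evidence comes from human cells and the mechanism is unknown, so measure the background in rice yourself. Split next week's preparation into replicated groups receiving editor plus non-targeting guide (N), editor plus pegRNA (P), or H840A nickase without reverse transcriptase plus that pegRNA (K). Match promoters, DNA amounts and any second nicking guide between P and K. Take lysate and DNA together at about 48 hours.

From the luciferase ratios, 1 − K/N gives the background, and 1 − P/K approximates the loss associated with editing. That approximation is unvalidated, so if it conflicts with the reads, base your decision on the reads.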